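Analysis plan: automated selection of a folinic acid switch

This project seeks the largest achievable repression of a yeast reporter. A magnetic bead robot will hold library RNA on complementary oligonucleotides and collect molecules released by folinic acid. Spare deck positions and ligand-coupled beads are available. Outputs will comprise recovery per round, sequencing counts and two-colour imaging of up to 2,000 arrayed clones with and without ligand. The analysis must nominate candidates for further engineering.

Pools selected by release are filtered for hybridisation before ligand response is ever tested. Aptamers that pair their docking sequence internally therefore stay scarce, even if they regulate best, and automation does not remove this bias.

A separate lane will accordingly run about ten rounds of column-style affinity selection on ligand-coupled beads, beside about seven capture rounds. Every round will be archived. Clones will be presorted for expression without ligand, and about 100 per sampled pool will be imaged initially.

Each clone's reporter signal will be divided by its constitutive signal. Regulation is that ratio without ligand divided by the ratio with ligand. Nomination will rest on individual values confirmed by retransformation. Neither pool medians nor read counts will be grounds for exclusion.

Once capture hits recur, all unused array positions will go to late affinity pools, including apparently inactive ones. Screening N clones gives about 95% probability of sampling a hit of frequency 3/N.

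Support for the second lane is limited, so its hits will be assayed for oligonucleotide hybridisation to establish whether capture could have recovered them.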